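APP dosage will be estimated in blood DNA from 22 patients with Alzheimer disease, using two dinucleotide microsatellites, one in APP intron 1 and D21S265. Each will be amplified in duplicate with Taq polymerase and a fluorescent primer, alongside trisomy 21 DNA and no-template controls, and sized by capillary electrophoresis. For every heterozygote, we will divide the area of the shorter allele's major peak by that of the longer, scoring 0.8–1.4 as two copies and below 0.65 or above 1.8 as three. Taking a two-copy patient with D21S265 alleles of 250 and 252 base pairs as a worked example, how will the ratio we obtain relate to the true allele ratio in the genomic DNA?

The two alleles are exactly one repeat apart. Taq slips on dinucleotide repeats and makes a stutter product mainly two bases shorter than its template, so stutter from the 252 allele will fall inside the 250 peak. The shorter allele's own stutter falls at 248, and the 252 peak gains almost nothing in return.

This is large enough to matter, since dinucleotide stutter is often roughly 30–60% of the parent peak, depending on repeat length and cycling. A true ratio of 1.0 will therefore read about 1.3–1.6, or slightly more if the shorter allele amplifies better. Our normal patient could land in the indeterminate zone and, with heavy stutter, approach the three-copy threshold. Worse, a patient with one 250 and two 252 copies would read roughly 0.8–1.1 instead of 0.5, and be scored as normal. Duplicates will reproduce this bias, and the trisomy control will not correct it.

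We will therefore measure the stutter fraction for each marker in samples with well-separated alleles of similar length, and subtract that fraction of the longer peak's area from the shorter before dividing. With 40% stutter, for example, areas of 1,400 and 1,000 correct to a ratio of 1.0. Uncorrected ratios from adjacent alleles will be treated as uninformative, and dosage in those patients, along with any apparent duplication, will be confirmed by digital PCR or MLPA.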